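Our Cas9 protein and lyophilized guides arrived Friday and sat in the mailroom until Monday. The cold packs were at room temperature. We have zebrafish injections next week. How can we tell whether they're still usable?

They're probably fine. Lyophilized guides tolerate room temperature well, and Cas9 usually survives a weekend.

To check, preincubate Cas9 and guide for 10 minutes, then add a PCR product with an off-center target, using about tenfold molar excess of complex. Digest for an hour at 37 °C, treat with proteinase K to release the DNA, and run a gel beside uncut product. Mostly cut DNA means go ahead. If every guide fails, retry with borrowed Cas9.

You can also inject one clutch with a proven tyr or slc45a2 guide and look for pigment loss at two days, which better reveals weakened protein.

Store Cas9 at −20 °C and resuspended guide aliquots at −80 °C, and email the supplier today so any replacement arrives in time.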